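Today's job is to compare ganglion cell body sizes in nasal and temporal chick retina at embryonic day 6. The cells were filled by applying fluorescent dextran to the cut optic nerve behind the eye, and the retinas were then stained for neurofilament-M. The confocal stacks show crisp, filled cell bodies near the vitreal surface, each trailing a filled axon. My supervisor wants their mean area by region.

Rejecting these cells as possible precursors would throw away sound data. That doubt belongs to early chick cells identified by neurofilament-M or RA4, which other neuronal classes express in passing, even while lying near the vitreal surface. These cells took up dextran through axons in the optic nerve, and ganglion cells are the only retinal neurons that send axons there. Their identity is settled without further antibodies. I will outline each filled cell body at its widest plane, average by region within each embryo, and compare the paired values.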